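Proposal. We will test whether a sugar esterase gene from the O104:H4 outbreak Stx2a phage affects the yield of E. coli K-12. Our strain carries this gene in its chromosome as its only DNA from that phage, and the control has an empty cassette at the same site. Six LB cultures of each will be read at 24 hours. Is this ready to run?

Review. Disruption of the insertion site is covered by the matched cassette. A lone endpoint on cells bearing viral DNA does raise the question of whether they might grow and then burst unseen. K-12 carrying the whole outbreak prophage can keep up with its parent in LB, yet finish at around 10-30% of its OD, probably through induction early in stationary phase.

For that to happen, the cell needs the phage's machinery for induction and lysis. A single esterase gene supplies none of it, so there is no outbreak prophage here to awaken. Run the cultures as proposed, and compare mean final ODs with a confidence interval.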